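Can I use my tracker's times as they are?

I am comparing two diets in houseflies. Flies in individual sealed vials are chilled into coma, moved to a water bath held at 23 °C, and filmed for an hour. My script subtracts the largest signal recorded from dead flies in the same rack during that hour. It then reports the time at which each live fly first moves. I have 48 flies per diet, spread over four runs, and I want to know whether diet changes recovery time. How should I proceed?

Best answer: The usual approach is to subtract the maximum signal from motionless animals and treat whatever remains as movement. Its flaw is that faint twitches can fall below that threshold, while bubbles, debris and flicker can exceed it.

This becomes serious when you score last movement on a heating ramp with a threshold borrowed from a constant-temperature assay. Warming water probably creates artifacts that the calibration never included, and just one after coma makes the endpoint late. The critical thermal maximum can then come out too high, even if the same script scores knockdown under constant heat far too early.

You, however, are scoring first movement during recovery. Once a fly has stirred, nothing later in the recording can change its time. Your threshold also comes from the very conditions in which it is used. Go ahead as usual:

1. Set time zero to the moment the vials enter the recovery bath.
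2. Sum activity in bins of about 15 seconds for both live and dead flies.
3. Take the largest dead-fly bin in each run as that run's threshold.
4. Subtract it from every live-fly bin, and set negative values to zero.
5. Record the first positive bin as the recovery time. Report any flies that never move, and treat them as censored at one hour.
6. As routine validation, score a few flies from each diet by eye. Calculate automated minus manual times, and check for an overall difference and for one that depends on diet.
7. Compare recovery times between diets, allowing for run.

Automated and manual scores of first movement after chill coma can be expected to agree reasonably well. The evidence for that is limited, but step 6 checks it on your equipment. You have no reason to adjust these times for the upward bias that can affect heating ramps.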